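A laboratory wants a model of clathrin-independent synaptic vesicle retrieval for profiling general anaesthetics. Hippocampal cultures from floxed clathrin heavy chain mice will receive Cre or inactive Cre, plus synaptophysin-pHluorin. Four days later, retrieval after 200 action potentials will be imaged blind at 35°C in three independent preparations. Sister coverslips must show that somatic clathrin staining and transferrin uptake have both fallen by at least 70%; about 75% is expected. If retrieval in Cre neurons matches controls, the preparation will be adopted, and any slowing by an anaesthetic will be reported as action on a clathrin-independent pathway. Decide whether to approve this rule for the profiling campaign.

A 75% fall in somatic clathrin leaves about a quarter of the protein, and says little about how much remains in boutons. Cre stops new synthesis, but existing heavy chain has to decay, and four days is short for a long-lived protein that is carried down axons and reused locally. Terminals could retain a considerably larger share than the cell body.

Transferrin uptake seems to supply the missing functional evidence, but it mainly reports receptor endocytosis in the soma and dendrites. That process could be badly impaired while a concentrated presynaptic pool still copes with one train of 200 action potentials. Findings on such a reserve vary from one laboratory to another. Both qualifying measurements could therefore pass, and retrieval could match controls, in neurons whose synapses are still using clathrin.

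The other features of the design are sound. Inactive Cre controls for delivery and protein expression, blinding protects the analysis, and three preparations guard against one odd culture. Imaging at 35°C avoids the distortions of room temperature and makes clathrin-independent retrieval quite plausible. Yet unchanged retrieval is predicted both by true independence and by sufficient residual clathrin, and more replicates would not distinguish them.

That ambiguity would carry into every drug result. Partly depleted terminals, with little reserve, might even be especially sensitive to an anaesthetic that inhibits clathrin-mediated retrieval. The campaign would then reproducibly assign its effect to the wrong pathway.

I would not approve the rule as written. The laboratory should first extend the time after Cre and measure clathrin within pHluorin-positive boutons, seeking a point at which it approaches background while the neurons remain healthy and release normally. If retrieval still matches controls there, they have reasonable grounds to adopt that later preparation. If retrieval slows as bouton clathrin disappears, the four-day match probably reflected residual protein and should not serve as the model. If the terminals cannot be depleted in healthy cells, profiling can proceed only with effects reported as slowing of the pHluorin decay in partly depleted neurons, without assigning a pathway.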